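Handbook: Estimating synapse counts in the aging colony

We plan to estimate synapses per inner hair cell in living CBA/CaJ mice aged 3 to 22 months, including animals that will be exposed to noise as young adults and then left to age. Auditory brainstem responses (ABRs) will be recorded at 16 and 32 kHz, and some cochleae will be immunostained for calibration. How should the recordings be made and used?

1. Present 5 ms tone pips at 60 dB SPL. In such mixed groups, this predicts broad synapse loss better than the customary 80 dB.
2. Average 512 artifact-free trials to suppress background noise, and measure wave 1 amplitude.
3. Regress histological counts on amplitude and cross-validate, because the fit must predict new animals. Expect errors near two synapses per hair cell, about half a synapse less than at 80 dB.
4. Include 60 dB whenever you benchmark an envelope following response, since 80 dB alone undersells the ABR.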